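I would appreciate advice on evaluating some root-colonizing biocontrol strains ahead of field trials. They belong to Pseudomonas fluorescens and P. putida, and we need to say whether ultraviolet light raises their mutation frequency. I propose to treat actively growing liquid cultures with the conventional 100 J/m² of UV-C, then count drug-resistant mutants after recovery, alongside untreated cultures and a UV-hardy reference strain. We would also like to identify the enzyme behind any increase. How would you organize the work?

Retest at 5 J/m² every strain that gives little or no increase. In growing cultures of both species, the conventional dose shrinks or hides responses, and your hardy reference can pass while that happens. Strong increases at 100 J/m² can be accepted as they are.

For the retest, use rifampicin resistance as the marker and share each of three or more independent cultures among untreated, low-dose and high-dose dishes. Record survival straight after exposure. Once the cells have regrown, calculate resistant cells as a fraction of viable cells and compare that with the untreated fraction. Extend the dose series for strains that remain flat despite a working reference.

Which enzyme would be making the low-dose mutations? In your P. fluorescens strains, my best guess is one of the error-prone polymerases, Pol V or ImuC. A response alone won't identify it, and P. putida responds at that dose even without Pol V. Look for the genes, then delete and restore them before naming one. For the field-trial assessment, leave every high-dose negative unclassified until its low-dose result is in.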